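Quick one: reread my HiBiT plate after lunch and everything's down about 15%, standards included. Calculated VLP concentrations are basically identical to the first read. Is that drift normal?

Yes, that's normal. The HiBiT signal fades slowly as the reaction runs, with a half-life of a few hours for the lytic reagent, so losing 15% over lunch is unremarkable. Your standards and samples fell together, which is why the concentrations held. Keep the first read as your result and carry on, as there is nothing to repeat.

For future plates, read at a consistent time, usually 10 minutes after adding room temperature reagent and mixing. Put standards on every plate and always use the curve from the same read, since applying this morning's curve to this afternoon's counts would make your samples look about 15% low.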